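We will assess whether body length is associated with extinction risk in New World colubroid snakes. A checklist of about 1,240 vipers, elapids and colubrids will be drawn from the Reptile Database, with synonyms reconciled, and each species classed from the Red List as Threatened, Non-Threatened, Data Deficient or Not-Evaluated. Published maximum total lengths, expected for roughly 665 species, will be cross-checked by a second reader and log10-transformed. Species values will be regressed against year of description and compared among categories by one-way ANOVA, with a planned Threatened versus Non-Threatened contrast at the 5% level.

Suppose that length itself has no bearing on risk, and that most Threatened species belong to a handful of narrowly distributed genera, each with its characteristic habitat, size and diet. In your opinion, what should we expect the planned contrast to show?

A snake in one of these genera is threatened because it occupies a small range or a vulnerable habitat. Its length, by assumption, makes no difference to its fate. It nevertheless inherits that length along with its habitat and diet, and its close relatives inherit much the same combination. Ten threatened species in one genus thus represent something closer to one evolutionary observation than to ten.

The ANOVA treats them as independent. If a few threatened genera happen to be large or small, they shift the category mean, while the species count makes that mean appear precise. This would matter little if size varied freely within genera or threatened species were scattered across the tree, but the stated conditions are the opposite.

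As a rough illustration, with eight threatened species per genus and a within-genus correlation of 0.6 in log length, the variance of the Threatened mean is inflated by 1 + 7 × 0.6, or about fivefold. Since the smaller group dominates the uncertainty of the contrast, the true standard error would be a little over twice the reported one. A nominal 5% test would then reject roughly 40% of the time. Log transformation and checking the lengths do nothing to remove this dependence.

The contrast should therefore be expected to give a significant difference far more often than 5%, despite length having no effect. Significance is not guaranteed, since large and small genera might balance, and the direction will depend on which genera are threatened. The comparison should use phylogenetic generalised least squares, or phylogenetic logistic regression of threat status on length, with a genus random effect as a fallback if no adequate tree is available. Any apparent size association would most likely weaken or lose significance once ancestry is accounted for.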